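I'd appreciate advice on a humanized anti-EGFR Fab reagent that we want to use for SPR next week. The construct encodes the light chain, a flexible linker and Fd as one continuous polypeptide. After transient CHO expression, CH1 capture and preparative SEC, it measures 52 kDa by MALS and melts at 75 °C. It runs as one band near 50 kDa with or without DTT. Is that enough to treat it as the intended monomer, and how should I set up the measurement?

Your data support the intended monomer, and you can move on to kinetics.

The time to doubt a clean 50 kDa peak from CH1 resin is when Fd and light chain are made as separate polypeptides. Certain humanized Fd chains then bypass BiP by pairing with each other, giving a secreted dimer with the size and stability of Fab. In your construct, every Fd is tethered to its own light chain. Two such molecules together would weigh about 100 kDa, while a dimer of free Fd would fall to 25 kDa in DTT. Your sample shows neither, so there is no reason to investigate chain pairing further.

1. Work from the monomer fractions. Linked constructs can form oligomers that bind with avidity, so repeat analytical SEC if you concentrate or thaw the stock.

2. Determine concentration from buffer-blanked A280, using the extinction coefficient of the entire mature polypeptide. Count one binding site per molecule.

3. Immobilize or capture the EGFR ectodomain at low density to limit mass transport effects. Prepare a matching reference surface without antigen.

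4. Make a few trial injections to estimate affinity and find regeneration conditions that preserve the surface. If regeneration damages it, use single-cycle kinetics.

5. Dilute the reagent in running buffer to at least five concentrations, spanning roughly one tenth to ten times the estimated KD. Include buffer blanks and one repeated concentration.

6. Record association, then follow dissociation long enough to see a clear decline. Subtract both the reference response and the blanks.

7. Fit the curves globally to a 1:1 model, inspect the residuals and calculate KD as the dissociation rate constant divided by the association rate constant.

Report the reagent as a monomeric single-chain Fab, citing the MALS mass and the reducing gel as support.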